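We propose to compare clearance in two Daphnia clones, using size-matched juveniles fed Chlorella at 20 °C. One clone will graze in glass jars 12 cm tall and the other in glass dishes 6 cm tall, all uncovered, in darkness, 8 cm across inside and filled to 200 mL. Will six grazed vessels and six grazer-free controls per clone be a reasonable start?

Review: Body size is the usual objection to comparing clones, but these animals are matched. I also paused over each group having its own container. Surroundings can alter the behaviour behind a rate, and replication cannot remove such a bias. If the jars held a taller, narrower column of water, their clone would look like a poorer feeder than it is, probably through climbing and resting more.

Daphnia clearance falls as water depth rises relative to diameter at equal volume, but that requires the water itself to differ in shape. Here it stands 4 cm deep and 8 cm wide in both, and the jars merely have more dry wall. Proceed with six grazed vessels and six controls per clone, and compare them directly.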